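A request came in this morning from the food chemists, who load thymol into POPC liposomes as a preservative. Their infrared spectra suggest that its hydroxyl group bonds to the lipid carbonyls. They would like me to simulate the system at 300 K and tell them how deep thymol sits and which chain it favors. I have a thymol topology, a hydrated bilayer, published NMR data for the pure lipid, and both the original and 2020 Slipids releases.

Ordinarily I would take the release with better headgroup and glycerol order, confirm the area per lipid and move on, but that would miss a distortion right where thymol binds. The 2020 update has several times the sn-1 order error and puts both esters at about one depth. Area and overall order error barely respond. I could end up reporting that thymol has no favorite chain merely because the model made the carbonyls equally accessible.

So I will start from the original and test both releases without thymol. The runs need matching settings, with Verlet lists, particle-mesh Ewald, dispersion corrections and both cutoffs at 1.4 nm.

Two checks matter most. The first is chain order. For every hydrogen I need S = ⟨3cos²θ − 1⟩/2, with θ measured between the C–H bond and the bilayer normal. I will average absolute deviations from NMR separately for sn-1, sn-2 and the headgroup with glycerol. At C2 and C3, hydrogens on one carbon that differ by more than 0.02 count as split, which on sn-1 is an artifact.

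The second is ester position. From each ester's density profile I will get its mean distance from the bilayer center. I want |z(sn-2)| − |z(sn-1)| to be positive beyond its block-averaged uncertainty. Overlap would make me distrust the backbone however good the glycerol looks.

After that, I will see whether the sn-1 terminal methyl also lies deeper. I will compare head-to-head and Luzzati thicknesses with experiments interpolated to 300 K, taking the latter between the points where water falls to half its bulk density.

If the original passes, I will use it and flag its uncertain glycerol contacts and imperfect upper sn-2 chain. The evidence for this choice is narrow, and the expected offset rests on structural reasoning. Since the chemists want a chain preference, I will repeat the key thymol runs with both releases.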